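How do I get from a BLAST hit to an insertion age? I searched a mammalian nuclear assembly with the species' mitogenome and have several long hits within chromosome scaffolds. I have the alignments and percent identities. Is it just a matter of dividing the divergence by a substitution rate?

First establish that the divergence belongs to the animal. Assemblers or polishers seem occasionally to replace an old insertion's bases with those of plentiful mitochondrial reads. Moving from 90% to 98% identity cuts the apparent age about fivefold, even with perfect placement. The cause hasn't been demonstrated and most loci are unaffected, but you can screen for it.

Locate each hit's flanks in independent assemblies of your species and its relatives. Measure every copy's identity against the same doubled mitogenome. Distrust one sitting several points above its orthologues. Settle conflicts, or a lack of assemblies, with flank-anchored long reads or amplicons. Failing that, write "identity unverified, possibly much older."

Date corroborated alignments longer than 150 bp, omitting the control region. Below about 10 million years and above 80% identity, use (1 − f) × T. Here T is the age of a reconstructed ancestral mitogenome, and f is the share of ancestral-to-modern changes the insertion carries. For older copies, divide the Kimura distance by the sum of that segment's mitochondrial rate and the nuclear rate, about 2.2 × 10⁻⁹ per site per year. Report a range, checked against which species share the insertion.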